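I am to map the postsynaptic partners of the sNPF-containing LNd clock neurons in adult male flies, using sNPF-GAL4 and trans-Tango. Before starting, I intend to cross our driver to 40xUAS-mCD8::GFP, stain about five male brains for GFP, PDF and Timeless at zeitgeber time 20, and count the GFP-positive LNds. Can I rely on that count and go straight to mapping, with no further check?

Yes, that count will tell me how well our stock labels LNds with this reporter. Timeless identifies the cells independently of the driver, and bright mushroom bodies will show that the cross and GFP stain worked. I do need it, because the peptide map promises two LNds per hemisphere, while an sNPF-GAL4 line is known to average less than half of one in males.

It won't settle what happens with trans-Tango, which is a different transgene. Even if I see both cells, I must repeat the scoring with its presynaptic marker. Nor can I treat a dark LNd as silent, since it may or may not make enough ligand to matter.

Then there are all the other neurons this driver targets. Their partners can light up too, so calling something an LNd partner will take independent evidence, such as a second driver validated in LNds.

I'll count first. Near two, I confirm in the trans-Tango genotype and continue. If labeling is rare, I scale up from my counts, and near zero I test another driver.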